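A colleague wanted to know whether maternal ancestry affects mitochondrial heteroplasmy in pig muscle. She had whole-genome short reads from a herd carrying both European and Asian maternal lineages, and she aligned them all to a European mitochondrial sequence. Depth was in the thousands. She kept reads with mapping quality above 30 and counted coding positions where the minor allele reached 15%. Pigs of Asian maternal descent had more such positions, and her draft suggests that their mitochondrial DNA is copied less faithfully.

The draft's conclusion is premature, because the lineage farther from the reference is expected to score higher even without a biological difference. The inflation can be substantial despite her depth and filters. One untested explanation is that real reads are lost in divergent stretches, giving nuclear copies of mitochondrial DNA a larger share.

She should use the existing alignments to assign lineages from a coding-region tree, keeping the high-count pigs for now. Next she should choose a complete, clean sequence near the root of each lineage and map every pig to each one separately, with identical settings. Within each lineage, a paired rank test can compare mixed and missing coding positions between references. If both lineages look worse on the other's sequence, she has evidence of reference bias.

All counting, filtering and comparison should then use each pig's own lineage reference, with results reported before and after any outlier exclusion. If the gap closes, it was probably an artifact, although that would not prove that true heteroplasmy is equal.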